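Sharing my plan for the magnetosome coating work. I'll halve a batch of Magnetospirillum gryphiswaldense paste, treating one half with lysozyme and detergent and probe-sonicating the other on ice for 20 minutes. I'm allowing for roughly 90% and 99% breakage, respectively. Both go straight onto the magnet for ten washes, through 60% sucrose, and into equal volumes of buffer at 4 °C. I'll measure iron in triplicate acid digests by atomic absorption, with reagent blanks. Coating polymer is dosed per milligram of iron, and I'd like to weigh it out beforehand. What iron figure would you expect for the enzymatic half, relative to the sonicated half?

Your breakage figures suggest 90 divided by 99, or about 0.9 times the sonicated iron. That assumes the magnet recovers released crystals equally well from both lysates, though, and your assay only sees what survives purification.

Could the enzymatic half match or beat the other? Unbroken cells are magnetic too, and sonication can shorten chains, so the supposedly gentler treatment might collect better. Detergent can damage chains too, so I would not count on that advantage. The unbroken tenth deserves more thought. How much iron does it bring? A lysed cell contributes only its crystals after washing, whereas an intact one brings everything it contains.

Extra washes are the obvious remedy, but they select for magnetism, which these cells have. That leaves the sucrose, and here I rely on a small amount of experimental evidence rather than deduction. Whole cells can get through a 60% cushion even after ten washes, and half to three quarters of their iron may be something other than magnetite.

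At equal recovery, that tenth would add 0.2 to 0.4 to the 0.9 from released crystals, while the sonicated half stays near 1.0. So expect the enzymatic half to read as high or probably higher, with about 1.2 times as a rough planning figure. The size is uncertain because cell recovery is unknown, but the reading could overstate free magnetosomes by around a third, and you would be dosing polymer for iron it cannot reach.

The cells need breaking. Check the product for them by electron microscopy over many fields, and if they are present, sonicate on ice for 20 minutes and repurify. Weigh the polymer into a stock now, and dose from the iron measured afterwards.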